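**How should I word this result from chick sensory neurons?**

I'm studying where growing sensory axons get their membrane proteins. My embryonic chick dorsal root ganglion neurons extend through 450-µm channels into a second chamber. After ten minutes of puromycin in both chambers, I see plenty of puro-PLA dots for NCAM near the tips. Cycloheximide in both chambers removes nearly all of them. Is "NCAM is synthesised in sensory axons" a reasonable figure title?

**Best answer**

Axonal dots can appear even when only the cell bodies receive puromycin, across channels longer than yours and within a quarter of an hour. Your setup requires travel at 0.75 µm/s, which is ordinary for fast axonal transport. Your cycloheximide control shows that the dots require translation somewhere in the neuron.

For now, write "Newly synthesised NCAM is detected in sensory axons" and say that its source is undetermined.

To earn the stronger title, put puromycin solely in the axon chamber. Keep its volume lower, fix as the pulse ends, and make sure the cell bodies stay dark. Then do the mirror experiment in parallel cultures, where cell bodies should be bright and any axonal dots above background represent crossover. Get that background by giving axons cycloheximide before their pulse, and test specificity with axon-only siRNA.

Compare dots per tubulin area at equivalent positions over several preparations. Axonal labelling must beat background, and preferably the mirror experiment too. Crossover has little evidence behind it so far, so only that mirror experiment will tell you its size for chick NCAM.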